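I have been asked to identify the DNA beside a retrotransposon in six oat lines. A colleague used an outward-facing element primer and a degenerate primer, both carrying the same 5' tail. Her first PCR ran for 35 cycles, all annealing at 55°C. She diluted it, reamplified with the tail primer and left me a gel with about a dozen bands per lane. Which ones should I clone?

The usual approach is to distrust such bands and run a nested PCR, which can waste effort because counting degenerate binding sites exaggerates background. That applies when stringent linear cycling precedes just one to three permissive cycles, leaving little opportunity for products needing two inefficient degenerate priming events. Here, though, all 35 cycles were permissive, so those products could form and accumulate throughout. Ordinary suspicion is right. I will reamplify with a nested element primer, clone the bands that depend on it, and check that each reads through the element's end into flanking DNA.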